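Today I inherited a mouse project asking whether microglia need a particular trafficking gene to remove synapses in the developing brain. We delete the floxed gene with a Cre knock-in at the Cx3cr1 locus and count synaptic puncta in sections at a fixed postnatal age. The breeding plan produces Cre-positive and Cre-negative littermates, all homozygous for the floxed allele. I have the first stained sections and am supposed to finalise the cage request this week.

The littermates tell me what the floxed allele does, but nothing here tells me what the Cre line does. Knock-ins that replace Cx3cr1 remove one copy of a microglial receptor gene, and Cre can have effects of its own. Any resulting surplus of synapses would be wrongly assigned to our deletion.

Fly work has the same weakness. The glial driver repo-GAL4, carrying no effector, can prevent dismantling at half or more of pupal neuromuscular junctions while effector-only controls seem fine. That estimate is thinly supported and predicts no number for mice, so I need a direct measurement.

I will request cages now for Cre-positive mice without the floxed allele, matched for background and Cre dose. I will collect all three genotypes at the same age and stain them together. My estimate will be synapse density in the knockouts minus that in whichever control retains more, treating each mouse as the unit. If Cre alone leaves many extra synapses, I will backcross or try an independent microglial line, checking that one alone too.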